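When a protein sticks equally well to normal hamster cells and to mutants lacking the surface sugar heparan sulfate, a hurried reader decides that the sugar is irrelevant. Yet the mutant stock can harbour sugar-making cells, of unknown origin, that take over within weeks. The assay then compares two nearly identical cultures.

The general difficulty is that a mixed population need not keep its proportions as it expands.

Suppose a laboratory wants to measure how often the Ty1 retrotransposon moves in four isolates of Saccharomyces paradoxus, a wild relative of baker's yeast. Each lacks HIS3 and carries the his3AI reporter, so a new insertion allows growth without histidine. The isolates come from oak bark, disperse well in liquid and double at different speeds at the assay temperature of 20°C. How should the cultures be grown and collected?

The quantity wanted is again the share of one cell type in a multiplying mixture. If that type reproduces even slightly less well, its share erodes with each generation. Cells with new insertions would be the counterpart of the sugarless mutants, and their unmarked neighbours the cells that displace them. Collected on one day, the fastest isolates could seem to have the quietest transposons. The resemblance is one of pattern, and the hamster remedy of purifying a clone would destroy the very proportion being measured.

In baker's yeast, the His+ fraction does shrink with doublings during regrowth, probably because Ty1 activity reduces fitness, and apparent rates can be some sixfold lower in early stationary phase than in mid-exponential phase. For its relative, that is a suspicion, testable by plating one culture before and after regrowth at 30°C. Meanwhile, run growth curves, inoculate at about 5,000 cells/mL, and collect each isolate at the same clearly exponential density, such as 10⁷ cells/mL. Spread the cells on histidine-free and rich plates straight away, with no outgrowth.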